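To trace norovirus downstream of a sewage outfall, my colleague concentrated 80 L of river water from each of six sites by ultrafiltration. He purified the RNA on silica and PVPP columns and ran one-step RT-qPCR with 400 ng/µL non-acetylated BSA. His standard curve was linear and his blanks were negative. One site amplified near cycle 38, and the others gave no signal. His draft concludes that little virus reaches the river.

These negatives could be false. Humic substances can pass both columns and inhibit RNA detection, which BSA may barely relieve. He should rerun with T4 gene 32 protein added at 25 ng/µL, keeping the BSA and treating standards identically. That can bring amplification forward by five cycles or more, enough to overturn his conclusion. Because the benefit is thinly documented and differs among labs, he should compare both mixes using norovirus RNA spiked into each extract and into water. Negatives whose spikes still lag by over two cycles are inconclusive.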